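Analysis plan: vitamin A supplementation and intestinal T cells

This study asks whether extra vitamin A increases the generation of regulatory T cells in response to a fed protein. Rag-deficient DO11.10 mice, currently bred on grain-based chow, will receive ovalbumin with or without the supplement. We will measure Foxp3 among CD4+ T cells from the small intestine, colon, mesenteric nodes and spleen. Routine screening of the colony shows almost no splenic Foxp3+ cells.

The starting level will be measured for every tissue and diet. Ovalbumin-naive mice of this strain can exceed wild-type Treg percentages in the intestine, although they lack thymic Tregs and have very few in the spleen. Assuming zero could therefore attribute existing cells to treatment. Support for this background is limited and reports from other laboratories are mixed, so step 1 will establish whether our colony has it.

1. We will first sample all four tissues and the thymus from untreated transgenic and wild-type mice.

2. We will compare chow with a purified casein diet begun before weaning, expecting a lower but persistent background on the latter. Each diet and supplement combination will have its own ovalbumin-free group.

3. Within each tissue and base diet, the ovalbumin response will be the fed mean minus the matching ovalbumin-free mean. The vitamin effect will be the supplemented response minus the unsupplemented response.

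4. We will repeat these calculations on absolute counts, since a large percentage of a sparse population may be few cells.

5. Any background population will be checked for the transgenic receptor, absence from the thymus and reduction on purified diet.

6. Helios, Neuropilin-1 and Treg-specific demethylation will not be used to assign origin, because background cells can look thymic by all three. Frequent CD101 expression will count only as supporting evidence of peripheral origin.

7. To separate new conversion from expansion of resident Tregs, we will transfer sorted naive Foxp3-negative cells into congenically marked hosts and follow the donor cells under each treatment.

8. Any claim of tolerance will require protection against an ovalbumin skin challenge, relative to controls not fed ovalbumin. Background Tregs can be present without preventing inflammation.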